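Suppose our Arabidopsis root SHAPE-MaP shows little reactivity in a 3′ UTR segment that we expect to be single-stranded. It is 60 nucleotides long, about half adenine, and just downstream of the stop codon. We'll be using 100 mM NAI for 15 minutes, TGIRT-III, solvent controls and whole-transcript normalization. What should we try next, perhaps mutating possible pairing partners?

You would be interpreting silence in a region dominated by one kind of residue. Silence is informative only if the method responds well to that residue, since poor sensitivity and real protection both give low numbers. Half of your segment's score comes from adenine, so you could end up mutating the partners of a helix that doesn't exist.

For reasons still unclear, adenine can be the least responsive base with NAI and TGIRT-III, though it is among the best in other SHAPE protocols. Reanalyse before you clone. At positions with at least 1,000 reads in both libraries, take treated minus control rates. Check accessible, unpaired adenines in ribosomal RNA: if they trail other unpaired bases, suspect the assay. Then compare your segment with its neighbours, excluding adenines throughout, and pursue pairing partners only if the remaining bases are quiet too.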